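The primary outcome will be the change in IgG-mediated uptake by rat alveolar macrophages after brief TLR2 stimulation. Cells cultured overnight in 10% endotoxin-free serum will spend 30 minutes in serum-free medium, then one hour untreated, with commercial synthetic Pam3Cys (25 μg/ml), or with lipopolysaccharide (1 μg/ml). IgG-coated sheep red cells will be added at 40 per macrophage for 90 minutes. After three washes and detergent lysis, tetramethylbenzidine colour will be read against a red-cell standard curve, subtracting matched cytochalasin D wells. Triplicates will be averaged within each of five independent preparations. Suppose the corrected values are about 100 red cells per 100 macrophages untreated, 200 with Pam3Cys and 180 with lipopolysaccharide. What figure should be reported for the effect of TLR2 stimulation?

If this figure proved wrong with every control looking fine, I would first suspect the attribution to TLR2. Lipopolysaccharide in the Pam3Cys could act through TLR4, and none of these wells would expose it. How much would be needed? Matching the 1 μg/ml comparator would require 4% contamination by mass. That dose may well be saturating, but even 10 ng/ml would require 0.04%, still a heavy burden for a chemically synthesised product with no bacterial source. Serum-free stimulation also limits the binding protein that helps cells sense trace lipopolysaccharide. I think contamination is an unlikely explanation for a response as large as the comparator's, and the similar values are unsurprising for receptors that share signalling pathways.

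Next I would look at the readout. Tetramethylbenzidine detects haemoglobin's peroxidase-like activity whether the red cells are inside or merely attached, and washing will leave some attached. Could stimulation simply increase binding? Cytochalasin D blocks engulfment while largely preserving Fc receptor binding, so treatment-matched wells subtract that signal along with any macrophage peroxidase. The subtraction may be imperfect, but to explain the effect it would have to miss an extra bound red cell per macrophage specifically after stimulation. I see no reason to expect an error that large.

I would report that Pam3Cys stimulation of TLR2 increased IgG-mediated uptake about twofold, from 100 to 200 red cells per 100 macrophages. That is a 100% increase, or 200% of the untreated control, with the confidence interval calculated from the five paired preparations. The 1.8-fold lipopolysaccharide response is a separate positive comparator and should not be subtracted.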